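Realistic fibre diameters on a muscle MRI map are easily mistaken for proof of a sound fit. But if the preset mobility of unobstructed water is too high, the software compensates with narrower fibres and leakier membranes, all still believable.

Fly geneticists risk a related error by presuming that two reporter copies yield double the eye pigment. Some genomic sites inexplicably yield much more, and silencing there is underestimated. Either way, the result pays for an unchecked preset.

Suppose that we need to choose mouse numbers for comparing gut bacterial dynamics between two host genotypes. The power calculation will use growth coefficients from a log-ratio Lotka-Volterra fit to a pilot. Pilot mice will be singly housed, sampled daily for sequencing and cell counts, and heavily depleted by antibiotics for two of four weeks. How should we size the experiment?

Our preset is an unchanging bacterial total, and the coefficients must accommodate it as diameter and silencing do. Growth rates, being intercepts, probably take the error, so we could size the experiment around an artefact. On limited evidence, they can lose all agreement with absolute estimates, whereas interactions, which load actually multiplies, largely persist, and perturbation effects persist best.

1. Divide pilot totals by their overall mean, and calculate the variance.
2. If it is well below 1, proceed.
3. Near or above 1, base growth comparisons and mouse numbers on an absolute fit, and budget for counting every sample.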